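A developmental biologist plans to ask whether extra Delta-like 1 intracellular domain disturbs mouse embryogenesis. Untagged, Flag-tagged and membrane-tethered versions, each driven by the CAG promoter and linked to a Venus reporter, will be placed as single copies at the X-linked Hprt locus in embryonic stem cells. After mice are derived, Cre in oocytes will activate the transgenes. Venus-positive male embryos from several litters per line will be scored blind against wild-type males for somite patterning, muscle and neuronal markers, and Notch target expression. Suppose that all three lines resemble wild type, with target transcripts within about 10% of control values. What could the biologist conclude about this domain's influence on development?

Let's ask what single-copy Hprt targeting relies on. It was established largely with reporters and other readily expressed proteins, and it assumes that an active promoter at a permissive locus gives useful amounts of product. Here we have a cleavage fragment that may turn over quickly, and Venus shows that the transgene is active without measuring that fragment.

Could we then have no excess at all? Our comparison is with endogenous free domain, which arises from only part of the Delta-like 1 made in restricted tissues. CAG is strong and widely active, and every transgenic product already consists of the domain. Instability should affect the natural fragment too, so it would not by itself erase the excess. We would need unusually poor production from all three constructs, including the tethered one. That is unlikely, and a western blot against wild-type embryos can document the level.

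Could expression be too patchy or late? X inactivation would matter in heterozygous females, but we score hemizygous males, and oocyte Cre activates the transgene from the outset. Could the tag block a function? Possibly, but the untagged line covers that.

So we can take the negative result at face value. Extra Delta-like 1 intracellular domain, at the levels achieved, does not detectably disturb somite patterning, muscle or neuronal differentiation, or Notch target expression at the stages examined. This argues against a substantial role for the free domain as a signal or Notch inhibitor in these processes. It does not show that the domain is dispensable within the full-length ligand, or exclude subtle effects in other tissues.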